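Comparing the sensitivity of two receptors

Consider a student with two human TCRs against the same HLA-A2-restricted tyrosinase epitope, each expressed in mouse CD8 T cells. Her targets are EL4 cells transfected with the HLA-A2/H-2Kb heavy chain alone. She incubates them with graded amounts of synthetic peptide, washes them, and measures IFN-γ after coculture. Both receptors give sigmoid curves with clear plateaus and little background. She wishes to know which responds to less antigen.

Ordinary dose-response analysis applies. Fit each curve against log peptide concentration and compare the half-maximal concentrations across replicates. Given similar TCR expression, the lower value identifies the more sensitive receptor.

This chimera needs special care when fused into a single-chain trimer, where mouse β2m combined with Y84A or a disulfide trap can abolish recognition. Such fusions are best begun with human β2m, native Y84 and H74L, whose individual contributions remain unknown. The student's heavy chain is untethered and loaded with free peptide, so her targets need no alteration.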